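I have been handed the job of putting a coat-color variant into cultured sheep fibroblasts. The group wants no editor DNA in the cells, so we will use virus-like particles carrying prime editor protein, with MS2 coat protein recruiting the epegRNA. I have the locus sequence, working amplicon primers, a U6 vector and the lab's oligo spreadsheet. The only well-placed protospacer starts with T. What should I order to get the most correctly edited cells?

I should order a spacer of exactly 20 nucleotides with its T intact, plus a second with G in place of that T. The spreadsheet probably tacks a G onto the front to suit U6, so I must read its output and check the vector junction too.

My reason is that these cells get one brief helping of editor. An epegRNA already holds Cas9 less tightly than an ordinary guide, and a dangling G probably worsens matters. If this locus is sensitive, I could end up with only a third to a fifth of the achievable editing.

That expectation rests on a handful of targets, and T might transcribe less well, so I will make the 21-mer for comparison. All three get one MS2 hairpin in stem-loop 2 and, if possible, the same nearby silent changes to evade mismatch repair.

I will prepare them together, titrate matched particle doses in replicate and sequence around day three. The highest fraction of aligned reads with the correct edit and no indel, below saturation, decides it.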